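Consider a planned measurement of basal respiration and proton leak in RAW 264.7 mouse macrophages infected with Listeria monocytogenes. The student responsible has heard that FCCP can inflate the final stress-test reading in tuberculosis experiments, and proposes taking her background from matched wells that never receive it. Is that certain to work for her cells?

No, although it is a cheap precaution. Write baseline oxygen consumption as M + B, mitochondrial respiration plus background. In human macrophages heavily infected with live Mycobacterium tuberculosis, prior FCCP adds an excess, E, so rotenone/antimycin A leaves B + E. Subtraction yields M − E, which can be negative, and leak loses E too. Matched FCCP-free wells supply B alone.

Whether Listeria infection produces any E needs checking. She should run infected and uninfected cells with FCCP or vehicle. If each pair's final rates match below baseline, she should calculate conventionally. If FCCP raises them, she should subtract each condition's vehicle background from its baseline and post-oligomycin rates.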